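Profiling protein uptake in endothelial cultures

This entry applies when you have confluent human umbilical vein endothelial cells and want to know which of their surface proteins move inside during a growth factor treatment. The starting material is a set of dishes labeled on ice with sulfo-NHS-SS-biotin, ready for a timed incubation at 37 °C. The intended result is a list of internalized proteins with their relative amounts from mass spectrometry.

Simply stripping and capturing overstates uptake, because beads also collect surface proteins that escaped reduction. Work at 0–4 °C except during uptake, using PBS with calcium and magnesium.

1. Reserve never-warmed, unstripped and unlabeled dishes to define background, total and blank. Warm the experimental dishes, then chill for 10 minutes to halt trafficking.
2. Strip experimental and never-warmed dishes three times, for 10–20 minutes each in darkness, to cleave exposed label. Use fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
3. Rinse, apply 5 mg/mL iodoacetamide in PBS for 10 minutes in darkness, and wash. This inactivates the reductant.
4. **Decide in a pilot whether to block.** Measure fixed, permeabilized cells by flow cytometry with fluorescent streptavidin. As fractions of total, r is the never-warmed signal and f is the warmed signal minus r. Surface carryover contributes r(1 − f)/[f + r(1 − f)] of the capture. Uptake varies, and HeLa residuals differ between labs from under 0.1% to about 2%. For a protein with 2% uptake, that spans minor contamination to half its signal.
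5. If carryover matters, add 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes. Membranes must be intact to shield internal biotin. Evidence is limited and results are mixed across labs, so titrate until never-warmed cells match the blank while warmed cells retain intracellular staining.
6. Wash five times, or excess streptavidin will occupy internal biotin at lysis.
7. Lyse for 20 minutes in RIPA without reductant, preserving the linker. Clear at 18,000 × g for 10 minutes.
8. Dilute 1:4 in PBS with protease inhibitors and capture on immobilized streptavidin. Remove nonspecific binders with detergent and high salt. Elute with 150 mM MesNa in PBS with 0.1% Triton X-100.
9. Subtract the identically processed never-warmed sample's peptide areas before taking ratios, and distrust proteins near that background. Compare surface pools between treatments, since abundance can imitate faster uptake. Recycled or degraded proteins will be missed.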